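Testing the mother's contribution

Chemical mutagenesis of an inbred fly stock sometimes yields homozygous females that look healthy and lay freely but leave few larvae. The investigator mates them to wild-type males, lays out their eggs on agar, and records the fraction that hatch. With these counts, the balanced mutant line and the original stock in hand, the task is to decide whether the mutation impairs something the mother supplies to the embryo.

Unhatched eggs accumulate from every cause of failure, including recessive defects fixed during inbreeding. The original stock may therefore hatch poorly and hide a real effect. Heterozygous balancer sisters mask such defects and can make the effect look too large. Run both controls, using the same wild-type stock for fathers, and compare them with each other first.

When they disagree substantially, determine when development fails. Fix short collections about 50 and 90 minutes after laying and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei). Estimate later cycles from peripheral nuclei. Fit an ordinal logistic regression of cycle on maternal genotype and collection time.

Next, identify the stage at which parental embryos stall, such as cycle 1. Remove embryos at that stage from all genotypes and refit, reporting both analyses and the fractions removed. The mutation is implicated if the controls now agree and the mutant differs from each. If it resembles the parent, background remains a sufficient explanation. Defects acting at the same stage must be separated by outcrossing or transgenic rescue.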